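Planar bilayers made from a 1:1 blend of the lipid DPhPC and a short polybutadiene-b-poly(ethylene oxide) copolymer leak when the PTFE aperture is pretreated with hexadecane/silicone oil (1:1, 2% v/v in pentane). With 4% hexadecane alone, they seal well enough for single-pore recording. Pure DPhPC works with either pretreatment, so carrying the mixed oil over from lipid work can cost you usable membranes and lead you to blame the polymer.

Silicone itself is a possible cause, but that is not established. The mixture also supplies much less hexadecane, which may be too little to seal the hybrid. Using 4% hexadecane alone works in either case.

1. Start with a chamber and film free of silicone residue, which a good DPhPC seal does not rule out. This is a cheap precaution, although traces may not matter.
2. Apply one drop of 4% v/v hexadecane in pentane to the aperture, with no silicone oil, and let the pentane evaporate for about two minutes.
3. Form the bilayer as usual from the 1:1 w/w blend at 5 mg/mL in pentane.
4. Before adding pores, measure the leak and check capacitance to exclude an oil plug. As a rule of thumb, aim below 0.1 nS, or 10 pA at 100 mV.

This behavior applies to a copolymer with blocks of about 650 and 350 g/mol, apertures near 100 µm and 150 mM NaCl at pH 7.5. Whether it extends to other polymers, blend ratios, apertures or buffers is not established.

To keep the mixed oil or work in another system, compare both pretreatments, each on several clean films, measuring leak and capacitance. If both seal, use either. If 4% hexadecane leaks, retry with a new film and cleaned chamber, alongside a DPhPC control. If only the mixture leaks, drop it. To learn why, remake the mixture with pentane replacing its silicone. Consistent seals point to silicone, so exclude it. Leaks point to too little hexadecane, without clearing silicone, so stay with 4% hexadecane alone.

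Even with the right pretreatment, expect only up to about ten minutes of recording in 25% blood. If a well-sealed hybrid fails around then, form a new one with the same oil. For pure DPhPC, keep whichever of the two pretreatments you already use. For this hybrid, use 4% hexadecane alone.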